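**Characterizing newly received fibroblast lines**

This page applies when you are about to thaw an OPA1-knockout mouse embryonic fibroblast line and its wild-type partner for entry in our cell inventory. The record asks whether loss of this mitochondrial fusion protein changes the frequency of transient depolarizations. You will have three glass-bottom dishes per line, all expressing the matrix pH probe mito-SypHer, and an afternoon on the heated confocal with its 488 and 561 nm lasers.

1. Load the potential dye TMRM at 20 nM. In these fibroblasts, OPA1 knockout all but erases detectable pH flashes without much changing depolarization frequency, so SypHer alone would mislead.
2. Record both channels together at 37°C, about once per second, so that brief events can be paired.
3. Mark abrupt, reversible TMRM losses above noise with SypHer hidden, rejecting focus shifts. Starting from flashes would miss depolarizations that lack one.
4. Score a few dozen losses per line for a local SypHer rise within one frame. Outcomes differ across labs, so our lines need their own measurement.
5. Enter depolarizations per cell per minute and the fraction with flashes, since either can change separately.

A new member might ask, "Do we actually know why the flashes go missing?"

The reason is unsettled. OPA1 might help produce the pH rise, or its absence might only make the rise harder to detect. If your fraction is low, compare depolarization depth, resting TMRM, resting pH and SypHer's response range before proposing a cause. Either way, take the inventory's frequency from TMRM.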